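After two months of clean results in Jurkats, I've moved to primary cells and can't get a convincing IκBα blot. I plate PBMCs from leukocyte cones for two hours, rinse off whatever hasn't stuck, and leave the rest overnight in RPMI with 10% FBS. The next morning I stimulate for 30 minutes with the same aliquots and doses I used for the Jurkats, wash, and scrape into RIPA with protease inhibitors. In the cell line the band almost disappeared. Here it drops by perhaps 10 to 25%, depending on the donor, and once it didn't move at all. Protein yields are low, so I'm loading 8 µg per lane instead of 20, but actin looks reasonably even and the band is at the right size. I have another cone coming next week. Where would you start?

I'd start with the cells you're keeping. Adherence enriches for monocytes and rinses away most T cells, so you're applying a Jurkat stimulation protocol to a different lineage. If your stimulus is PMA, you're probably discarding the responders. At 50 nM for 30 minutes, it drives IκBα loss in essentially all T and B cells, even without ionomycin, but does little in monocytes. Your small, variable drop could come from leftover lymphocytes. Loading 8 µg is unlikely to be the problem if the band is clear.

These are the causes I'd consider, in order:

1. The stimulus may not suit monocytes. Adding ionomycin to PMA may not rescue the response, CD3/CD28 antibodies won't trigger them as they do T cells, and TNF doses that work in Jurkats may give only partial degradation. If you want T cells, keep the nonadherent fraction or use negative selection. If you want monocytes, use 100 ng/mL LPS in medium with serum.
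2. You may be missing the trough. IκBα is rapidly resynthesized, and with TNF in particular it can be lowest at 10 to 15 minutes. A short time course will show this.
3. The cells may already be activated or tolerant. Adherence and traces of endotoxin overnight can blunt the response, so try low-endotoxin FBS and a two-hour rest in polypropylene instead.

With next week's cone, keep both fractions overnight. Give each your usual stimulus for 0, 10, 20 and 30 minutes, and give extra adherent wells LPS for 15, 30 and 60 minutes. Use 50 nM PMA for 30 minutes as the nonadherent positive control. Include an untreated and stimulated Jurkat pair to check the aliquots and blot.

If the nonadherent cells respond to your stimulus and the adherent cells only to LPS, it's the cell type. An early dip that recovers means timing. If the adherent cells ignore LPS too, change the resting conditions. Should the drop remain partial, IκBα flow with CD3 and CD14 will distinguish a few strong responders from a weak response in every cell.

For better yields, remember that only about 10 to 20% of PBMCs are monocytes. Plate around 10 million per six-well well, rinse once with ice-cold PBS after stimulation, and lyse on ice in 60 to 80 µL. Freeze the spare PBMCs so you can repeat without waiting for another cone.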